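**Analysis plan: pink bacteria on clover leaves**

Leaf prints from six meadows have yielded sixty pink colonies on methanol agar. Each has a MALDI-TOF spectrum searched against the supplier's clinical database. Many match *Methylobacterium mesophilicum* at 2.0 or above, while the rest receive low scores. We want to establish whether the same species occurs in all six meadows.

These scores arise from comparing each colony's protein peaks with whichever reference spectra the supplier included. Where coverage is sparse, distant relatives fail, but an absent sister species may share enough peaks to pass. The low scores therefore do not validate the high ones.

We will audit the database before comparing meadows. If the nearest relatives are missing, passing colonies will be entered as "*Methylobacterium* sp.", with the software's name kept as a note. A positive PCR untested against those relatives will not change this.

Species assignment will require near-complete 16S sequencing and placement within a species cluster on a bootstrapped maximum-likelihood tree of concatenated housekeeping genes, alongside type strains and confirmed isolates. Ambiguous colonies will undergo two-way average nucleotide identity comparison with type strains, using the 95–96% boundary. Only confirmed names will enter the meadow comparison.

Because findings differ among laboratories, the analyst must check locally whether a verified sister species passes. Confirmed spectra will then be added, and separation checked by score and dendrogram before routine use.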